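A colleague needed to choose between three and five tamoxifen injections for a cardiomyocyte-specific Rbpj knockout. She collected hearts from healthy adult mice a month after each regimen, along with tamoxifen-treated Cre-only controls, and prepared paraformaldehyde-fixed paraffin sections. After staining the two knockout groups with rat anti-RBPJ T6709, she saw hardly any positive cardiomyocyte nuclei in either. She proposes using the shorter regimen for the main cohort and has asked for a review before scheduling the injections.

Counting negative nuclei is the usual way to compare regimens, but it assumes that undeleted nuclei would stain. In tissue, T6709 appears to track Notch activation, and it leaves unstressed adult heart nearly blank even though RBPJ is present. A regimen that deleted nothing could have produced these slides. More antibody or amplification cannot be trusted to fix that, so she should restain before choosing.

1. Replace T6709 with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4, also listed as anti-RBPSUH. This change matters most.
2. Cut sections from both knockout groups and the controls, and perform heat retrieval at pH 9.
3. Block in 5% BSA. Incubate overnight at 4°C with D10A4 at 1:300 and mouse anti-α-actinin. Titrate D10A4 toward 1:2,000 if amplifying.
4. Apply fluorescent secondaries for one hour at room temperature, adding wheat germ agglutinin and DAPI to assign nuclei to cells.
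5. Confirm that controls show clear nuclear and faint cytoplasmic staining, and that non-myocytes remain positive in knockouts. Use the condition that best separates control from knockout cardiomyocyte nuclei for all groups.
6. For each regimen, calculate protein loss as 1 − (positive fraction of cardiomyocyte nuclei in knockouts ÷ positive fraction in controls).

The shorter regimen is justified if its loss is close to that of the longer one and sufficient for her experiment.

The evidence for this antibody difference is qualitative and comes mainly from chromogenic staining of mouse heart, and other labs' results are mixed. She should check it by running both clones on adjacent control sections with her own detection system, including an injured heart as a positive control for T6709. If resting controls stain only with D10A4, her original slides say nothing about which regimen works.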